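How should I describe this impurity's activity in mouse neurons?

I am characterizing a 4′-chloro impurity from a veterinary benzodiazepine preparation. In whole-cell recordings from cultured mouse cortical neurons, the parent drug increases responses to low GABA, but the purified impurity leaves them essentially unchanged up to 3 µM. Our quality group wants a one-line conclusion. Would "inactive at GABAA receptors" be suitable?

A GABA current shows only the net effect, so benzodiazepine-site enhancement and inhibition elsewhere can add up to apparently nothing. Your 4′-chloro group makes that worth checking.

Repeat 1–3000 nM at EC10 GABA with 3 µM flumazenil blocking the classical site. Plot I(GABA + flumazenil + impurity) / I(GABA + flumazenil), corrected for rundown, from at least four independent cultures. A concentration-dependent drop, with the plateau's confidence interval below 1, rules out "inactive." Masking has only slender support from one subtype, and neurons express several, so let this curve decide.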